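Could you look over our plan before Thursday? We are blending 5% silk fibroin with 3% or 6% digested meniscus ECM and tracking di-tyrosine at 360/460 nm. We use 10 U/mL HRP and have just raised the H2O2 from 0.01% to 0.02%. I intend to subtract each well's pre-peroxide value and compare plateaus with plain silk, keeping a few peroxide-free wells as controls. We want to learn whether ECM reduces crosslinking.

Your higher peroxide dose matters because, with HRP present, peroxide can erode ECM's own fluorescence. Expect a decline lasting about ten minutes, deeper at higher doses. Your baseline precedes it and your controls never undergo it, so lost background could pass for reduced crosslinking.

1. Add wells containing only 3% or 6% ECM, with your full HRP and peroxide doses. Include a set lacking HRP to monitor drift.
2. Read immediately before and after dosing, then every five minutes or sooner. Take F(0) before dosing unless dilution is significant.
3. Express silk, S(t), and blends, B(t), as F(t) − F(0).
4. Locate each mean ECM trace's minimum, tmin. From then on, use E(t) = F(t) − F(tmin), and record D = F(0) − F(tmin).
5. Compare B(t) with S(t) + E(t), allowing that mixtures may not be additive.

If adding D to a blend's plateau erases its shortfall against silk, leave inhibition unresolved. Verify gelation independently. The dip has not been widely characterized, and if your ECM wells lack one, your original subtraction is sufficient.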